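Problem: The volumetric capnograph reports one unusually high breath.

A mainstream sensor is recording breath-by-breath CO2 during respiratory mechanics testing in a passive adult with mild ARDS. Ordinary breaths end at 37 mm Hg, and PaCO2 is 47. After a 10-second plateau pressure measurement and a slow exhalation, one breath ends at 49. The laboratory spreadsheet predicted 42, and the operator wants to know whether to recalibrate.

Likely cause: The reading is plausible, and the prediction is probably at fault. Check whether the spreadsheet carries the baseline end-tidal-to-arterial ratio forward as fixed dead space. That assumption fails after a long inspiratory hold and a long expiration, whichever capnograph is used. Mixing towards venous PCO2, reopening of collapsed lung and emptying of slow regions are the likely reasons.

Remedy: For this breath, replace the formula with predicted PCO2 = PaCO2 + 1.5 mm Hg. Allow a standard deviation of about 3, or limits of roughly ±6.5. Here the prediction becomes 48.5, so 49 gives no reason to recalibrate.

Confirmation: Once ventilation has settled, and provided the patient is stable and tolerates pauses, take an arterial sample. Set a rate of 10 per minute with an inspiratory-to-expiratory ratio of 1:2, hold inspiration for 10 seconds, and read the end of the first 4-second exhalation. Look for a plateau and effort-free flow, then return to the prescribed settings.

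Limits: Support for this offset is sparse and does not extend to severe ARDS. Compare paired values from several patients on your own instrument.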